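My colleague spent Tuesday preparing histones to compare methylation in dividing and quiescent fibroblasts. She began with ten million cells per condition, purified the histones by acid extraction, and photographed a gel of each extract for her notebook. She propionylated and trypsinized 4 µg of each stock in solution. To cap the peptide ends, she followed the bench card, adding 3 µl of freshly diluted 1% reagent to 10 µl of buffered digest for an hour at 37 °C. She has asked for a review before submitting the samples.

Her preparation is appropriate, and she should go ahead. The thing to establish when reviewing phenyl isocyanate capping is whether the peptides were recovered from gel slices. In that case, an hour with 1% reagent leaves enough uncapped material to weaken the labeled signals, and I would recommend 3 µl of fresh 5% reagent for 90 minutes.

She digested purified histones in solution, however. The gel in her notebook documented the extracts and supplied none of the peptides going to the instrument. The bench card was designed for samples like hers, and nothing shows that they would benefit from five times the reagent or a longer reaction.

She can finish by acidifying with 8 µl of 1% trifluoroacetic acid, diluting the acetonitrile, and desalting. The facility should use its usual gradient for these relatively hydrophobic derivatives. As with any batch, leaving the N-terminal label variable in the search will let her see how well capping went. I have no changes to request.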